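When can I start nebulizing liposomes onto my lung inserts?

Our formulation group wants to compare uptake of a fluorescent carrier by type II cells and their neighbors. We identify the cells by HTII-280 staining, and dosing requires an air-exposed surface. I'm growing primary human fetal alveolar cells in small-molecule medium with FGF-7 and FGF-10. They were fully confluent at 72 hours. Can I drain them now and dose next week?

Best answer: Draining now would cost you some of the very cells you want to score. In these cultures, HTII-280+ cells gather on top of an already closed layer, and submersion favors that increase. Leave medium on both sides until 7–14 days after seeding, preferably 14. Follow with 7–14 days of air exposure to develop junctions and surfactant production, then nebulize. Support for those exact days is narrow, so track 100 × HTII-280+ cells / total nuclei in undosed submerged spares, along with cells per area, and drain when the percentage flattens.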